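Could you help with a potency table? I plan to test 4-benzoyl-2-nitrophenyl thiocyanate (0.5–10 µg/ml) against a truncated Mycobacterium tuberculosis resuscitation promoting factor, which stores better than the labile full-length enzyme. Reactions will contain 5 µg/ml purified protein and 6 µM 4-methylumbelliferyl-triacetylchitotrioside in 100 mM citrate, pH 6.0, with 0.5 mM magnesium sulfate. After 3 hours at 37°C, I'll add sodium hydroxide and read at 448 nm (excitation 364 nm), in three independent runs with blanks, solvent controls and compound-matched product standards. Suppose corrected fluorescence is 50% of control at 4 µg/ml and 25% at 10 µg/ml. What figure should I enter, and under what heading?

The blanks, solvent controls and compound-matched standards account for background, solvent effects and quenching, so the lower fluorescence means that less substrate was cleaved. Your halfway point is 4 µg/ml, inside the tested range, and 25% remaining at 10 µg/ml fits an ordinary inhibition curve with a Hill slope of roughly 1.2. With a molecular mass of about 284, that midpoint is 14 µM. The protein is probably below 0.5 µM, so simple binding would hardly deplete the compound.

Could the compound be unfolding a fragile protein instead of blocking its active site? These readings can't distinguish the two, but that would matter only if you were claiming a binding constant or a mechanism. An IC50 is the concentration that halves activity under stated conditions, however the activity is lost. You are also using the more stable construct, and any spontaneous decay is shared by the solvent control. The figure stands for the protein you tested, so name that construct in the heading.

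Fit each run separately to obtain a mean and standard deviation, and footnote the conditions: 5 µg/ml protein, 6 µM substrate, pH 6.0, and 3 hours at 37°C. On the values you give, enter **4 µg/ml (about 14 µM)** under **"IC50, 4-methylumbelliferyl-triacetylchitotrioside hydrolysis by truncated M. tuberculosis Rpf"**.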